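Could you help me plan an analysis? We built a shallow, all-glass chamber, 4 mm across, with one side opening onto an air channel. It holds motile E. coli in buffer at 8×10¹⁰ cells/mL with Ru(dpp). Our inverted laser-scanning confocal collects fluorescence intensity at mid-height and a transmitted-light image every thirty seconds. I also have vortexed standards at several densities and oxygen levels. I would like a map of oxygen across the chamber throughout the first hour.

The most important decision is where intensity can be trusted. Far from the channel, cells will exhaust the oxygen, stop swimming and settle. Your excitation and emission both cross that layer, even with a confocal focused above it, and the lost signal will read as oxygen. The bias has not been quantified, but for a dye 7.5 times brighter without oxygen than in air, losing half the light would turn zero into about 15% saturation. Vortexed standards have no such layer, and a transmission correction may also fail because it averages over depth.

1. Estimate the penetration length, L = √(D·c_sat/(k·n)), from diffusivity, oxygen solubility, uptake and cell density. With uptake near 4×10⁴ molecules per cell per second, yours is roughly 300 µm, far less than the chamber width.

2. Outline the dense interior from the transmitted images, independently of the dye. Confirm with fast, high-magnification imaging that its cells are immotile.

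3. Redraw the outline in every frame. The region can appear within minutes and later persist or erode.

4. Mask it and label it inferred anoxic. Convert the full field only in frames where it is absent.

5. In the motile strip, subtract background and average by distance from the air interface. Flag the dense band at that interface, which may scatter too.

6. Calculate F = I/I_air, then c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is F for your anoxic standard. Use an empirical curve if your standards depart from linear Stern–Volmer behaviour. Let the edge fall below saturation if the data say so.

7. For total oxygen, integrate over the motile strip only.

Check that the strip starts out about L wide and that oxygen nears zero at its inner boundary. Any apparent recovery beyond it signals the artefact, since glass admits no oxygen. Also make sure the cells swam when loaded, because otherwise settling does not indicate anoxia. To measure the interior directly, use a readout less sensitive to scattering, such as lifetime imaging.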